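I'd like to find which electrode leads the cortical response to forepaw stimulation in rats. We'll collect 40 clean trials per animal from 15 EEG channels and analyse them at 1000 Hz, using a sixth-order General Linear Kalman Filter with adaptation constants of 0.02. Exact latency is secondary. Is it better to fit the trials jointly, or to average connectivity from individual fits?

Trial count is the usual anxiety, but 40 should suffice, since simulated gains flatten at around 20. Look instead at the number of quantities being continually re-estimated. When there are many, a more agile estimator chases more random variation and reports it as relationships.

Your sampling rate requires six lags to span just 6 ms, for every channel pair, and joint fitting supplies the agility. The phantom connections can lift other electrodes level with the real leader, leaving you to conclude that there isn't one.

Choose individual fits. At 1000 Hz and 0.02, joint fitting can overfit and miss the driver, however good its residuals look. Filter each epoch, compute squared partial directed coherence, and average afterwards to suppress the errors. The price is a later peak, which you can afford. Confirm that the ranking survives neighbouring orders and constants. Should timing become essential, and the delays be known, try joint fitting after antialiased downsampling to 500 Hz, with three lags and constants of 0.02–0.05.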